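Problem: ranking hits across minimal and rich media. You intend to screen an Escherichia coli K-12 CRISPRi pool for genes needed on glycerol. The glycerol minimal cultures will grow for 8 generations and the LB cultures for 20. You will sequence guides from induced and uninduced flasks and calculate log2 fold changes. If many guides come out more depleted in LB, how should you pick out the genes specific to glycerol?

The LB cultures get two and a half times as many generations. Dividing that out is tempting, but in a Streptococcus pneumoniae CRISPRi pool, fold changes from 7- and 14-generation conditions are not proportional. Similar behavior in your pool would create spurious glycerol hits.

Equalize generations if possible. Failing that, plot LB values against glycerol values, highlighting guides with almost no reads. Divide if you see a straight line of slope about 2.5. If only highlighted guides stray, treat them as bounds and scale the others. For anything else, sample one medium at 8 and 20 generations with the same handling. If the mismatch goes away, suspect medium or handling and retain it. If it stays, rerun with equal generations.

"Does anyone actually know why the scaling breaks down?"

The cause isn't settled. Library composition might drift over time and bias relative counts, but the pneumococcal conditions also differ in medium and handling, so it could be real biology. Harvest your LB flasks at 8 generations and compare those.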